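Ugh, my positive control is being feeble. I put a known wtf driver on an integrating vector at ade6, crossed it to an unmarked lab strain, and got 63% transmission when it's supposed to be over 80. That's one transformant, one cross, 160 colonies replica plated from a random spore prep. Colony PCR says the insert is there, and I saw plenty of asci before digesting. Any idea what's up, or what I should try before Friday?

I'd first suspect parental cells surviving the spore prep, then a bad transformant. Your 63% has a 95% interval of roughly 55 to 70%, so counting more won't get you to 80.

- Plenty of asci doesn't exclude surviving unmarked parents. Look for rod-shaped cells in the prep, and score mating type or another unlinked marker on your existing colonies, expecting 50:50. If it's skewed, redigest with fresh glusulase, treat with 30% ethanol for 10 minutes and replate.
- The transformant could be mixed, unstable or mutated, all of which can pass colony PCR. Streak it out and check that single colonies keep the marker, then check both junctions and sequence the insert, including both promoters. Switch transformants if anything is off.
- Your background may partly resist this driver through its own wtf antidotes. Check which strains gave the published number, and use those if yours differ.

Today, replate the cleaned spores and cross three independent transformants to your tester, plus the published tester if available, on SPA at 25°C. Include empty vector if you have it. One weak transformant implicates the clone, whereas all being weak implicates the construct or background. If the weakness follows one stock of the right background, switch stocks or sequence the driver's closest paralogs in it, since gene conversion can turn one into a matching antidote.

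New crosses need about a week through scoring, so your existing material is the best hope for Friday. If the mating plate still has intact asci, dissect 20 to 30 now, which bypasses the prep and shows whether unmarked spores are dying.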